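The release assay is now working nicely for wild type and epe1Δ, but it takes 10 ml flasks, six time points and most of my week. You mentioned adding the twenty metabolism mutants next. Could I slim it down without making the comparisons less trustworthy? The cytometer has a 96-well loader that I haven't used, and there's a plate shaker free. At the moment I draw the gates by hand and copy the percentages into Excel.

Yes. I'd move to 96-well plates, cut to three time points and automate the gating, keeping three independent repeats on different days, since those are what make the comparisons trustworthy.

Use your existing curves to choose the times: zero, one where wild type has lost about half its silencing, and a late one where epe1Δ is clearly separated. That should catch both faster and slower loss. Always keep zero, because poor initial silencing can look like poor memory, and glucose signalling mutants such as git3Δ can start partly on. Where the starting histogram matches wild type, calculate retention as the final off fraction divided by the initial one. Where it's shifted, report a silencing defect and leave memory unresolved, since the ratio can't correct for different starting chromatin.

Grow 0.5 to 1 ml per well in square 2 ml deep-well plates under a breathable seal, at your usual temperature and about 800 to 1,000 rpm on a 3 mm orbit. Two clones of each mutant will fit comfortably with several scattered wild-type and epe1Δ wells, plus no-GFP and fully expressing controls. Change positions between repeats. If the shaker only takes shallow plates, use 150 to 200 µl, humidify it and fill the edge wells with water.

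The other trap with metabolism mutants is that slow growth can look like better memory. Keep everything in log phase, read OD at each sampling and dilution, and compare against doublings as well as hours.

First, run wild type and epe1Δ in plates and flasks side by side, using all six time points once. If they agree within your usual scatter, go ahead. If not, improve aeration with smaller volumes or 24-well deep plates. Use the same run to try the loader: collect 10,000 to 20,000 single cells per well, turn on mixing because yeast settle quickly, and put a blank after a bright well to check carryover. Check that the first and last wells agree when loaded with the same sample.

For analysis, make one FlowJo template or R script, set the GFP threshold from each day's controls, and export one table matched to your plate map. Skim the histograms for odd sizes or shifted peaks, and save the full flask time course for the hits.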